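Calcium imaging is supposed to report neural activity. I read that, through a mouse's skull, running can also brighten the image without any calcium change. Blood absorbs light, and vessel constriction is a possible explanation for the false activation.

Fluorescence is likewise supposed to track crosslinking in gels of silk and tissue matrix. The reagents dim the matrix's own glow, perhaps by oxidising it, so crosslinking reads low. Both measurements inherit the optical behaviour of their surroundings.

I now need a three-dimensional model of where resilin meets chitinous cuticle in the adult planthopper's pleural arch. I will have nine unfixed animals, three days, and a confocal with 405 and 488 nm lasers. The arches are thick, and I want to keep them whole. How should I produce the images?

My target also comes embedded in other material, which will be misread as target if it affects the same channel. Cuticle is my blood or matrix, although it interferes by emitting blue at 405 nm. Relying on resilin's blue glow would tend to enlarge it at the cuticle's expense.

Controls help estimate those other artifacts, but I need a boundary, and confocal autofluorescence won't adequately supply one. I will remove the muscle, photograph the arches under wide-field ultraviolet as a check on the dye, stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, then dehydrate in ethanol and clear in methyl salicylate, confirming on one arch that the stain survives. I will segment resilin first, from 488 nm excitation and 520–580 nm emission, and label as cuticle whatever else appears at 405 nm excitation and 410–465 nm emission.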